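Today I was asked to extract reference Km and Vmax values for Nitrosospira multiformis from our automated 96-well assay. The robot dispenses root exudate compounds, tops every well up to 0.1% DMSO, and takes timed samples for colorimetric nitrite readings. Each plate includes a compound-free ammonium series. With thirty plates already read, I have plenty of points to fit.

Thirty plates can't average away something present in every well. This DMSO level can lower both apparent parameters by around 10% to a third while sparing growth, and my species seems more vulnerable than Nitrosomonas europaea. The evidence is uneven, so I'll check. I'll split four independent washed cultures, plate saturating series with and without DMSO, and calculate 95% intervals from the paired log ratios for each parameter. The solvent-free wells supply my reference. The archive counts only if both back-transformed intervals stay within my tolerance of 10%.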